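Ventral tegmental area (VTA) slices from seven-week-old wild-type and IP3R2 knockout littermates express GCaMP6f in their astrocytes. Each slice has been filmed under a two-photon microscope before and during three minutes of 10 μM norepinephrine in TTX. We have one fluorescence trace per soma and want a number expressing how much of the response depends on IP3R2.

Fluorescence scales with indicator abundance, so normalize to the pre-drug baseline: ΔF/F0 = (F − F0)/F0. The rise reflects stored calcium, which VTA knockouts can still release, probably through other IP3 receptors. A plateau one third the height of wild-type oscillations still crosses threshold, so nearly every soma can count as responding in both genotypes. It follows that you should compare maximum, area and shape over the minute after onset.

Any knockout-to-wild-type ratio needs a real denominator, so confirm wild-type responses first; labs inexplicably disagree about them. Knockout evidence is thin, so check for plateaus yourself.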